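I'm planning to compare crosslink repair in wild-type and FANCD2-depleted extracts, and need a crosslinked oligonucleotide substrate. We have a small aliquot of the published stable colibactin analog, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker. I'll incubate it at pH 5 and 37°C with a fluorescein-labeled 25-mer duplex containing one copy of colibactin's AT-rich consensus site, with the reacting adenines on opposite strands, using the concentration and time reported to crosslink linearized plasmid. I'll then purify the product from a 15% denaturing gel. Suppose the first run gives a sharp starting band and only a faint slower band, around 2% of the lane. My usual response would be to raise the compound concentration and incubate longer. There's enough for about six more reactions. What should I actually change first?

Let's first ask whether we made the crosslink and then lost it. Alkylated adenines can depurinate with acid and heat, but extensive loss should leave some cleaved fragments or smearing, and we have a sharp starting band. That also gives no sign of monoadducts piling up and waiting for a second reaction, although the gel might not resolve them all. Could the duplex be melting? A 25-mer in ordinary salt should stay paired at 37°C. And pH 5 already works for this compound on plasmid.

Does the plasmid result promise a good yield, though? One crosslink anywhere holds a whole plasmid together. If we assume 4,000 base pairs, that is 160 lengths of our oligo, and 2% per length would give about three crosslinks per plasmid. So our faint band is compatible with perfectly active compound. We were counting on the consensus site to do much better than average DNA.

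What would draw the analog to that site? An AT-rich minor groove is narrow and strongly negative. Natural colibactin is thought to present a positively charged iminium from its unstable center, which helps seat it there with a cyclopropane near each adenine. Our analog gains its stability by replacing that center with a neutral linker. It keeps the reactive ends but lacks a likely part of the recognition, so we can't assume it inherits the site preference.

More compound and time might raise the yield somewhat, but they would not restore recognition. We would risk scattered adducts and more depurination, both troublesome in a repair substrate, while using up the aliquot. Changing the sequence would mean guessing at the analog's preferences with six reactions. The natural compound fits the duplex we already have, and although it is too unstable to isolate, bacteria can supply it fresh.

So we should change the crosslinker first, incubating the same duplex with live pks-positive E. coli and saving the analog. I am fairly confident that escalation is a poor bet, and moderately confident that the linker is the cause. We'll include a pks-negative culture to confirm that the slower band depends on colibactin, and purify without heating to preserve the lesion.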